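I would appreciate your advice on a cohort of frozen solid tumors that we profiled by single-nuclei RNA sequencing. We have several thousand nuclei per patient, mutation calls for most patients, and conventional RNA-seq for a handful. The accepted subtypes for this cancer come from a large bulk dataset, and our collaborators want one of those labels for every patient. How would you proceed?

The customary route is to merge all of a patient's nuclei, which assumes that they contribute RNA in the same proportions as cells in bulk tissue. Sampling, nuclear recovery and RNA content all undermine that assumption, and the label can end up tracking whichever normal cells you captured. I would proceed as follows.

1. Separate cancer nuclei from stromal, immune and adjacent normal nuclei with markers and copy-number inference.
2. Make each patient's primary profile by adding raw counts from cancer nuclei alone. This is the choice that matters most. Avoid integrating by patient, which can erase genotype differences.
3. Keep a fully merged profile as a secondary result, along with the cancer fraction.
4. Match each set to the reference's log-scale quantiles, remove platform shifts with genotype accounted for, and project onto the unchanged reference map using its genes and centering.
5. Label patients from their neighbors, resolving disagreements in favor of the primary profile.

Results from other groups are mixed, and subtypes defined mainly by stroma or immunity may be missed. Use your conventionally sequenced cases to test both profiles before sharing labels.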